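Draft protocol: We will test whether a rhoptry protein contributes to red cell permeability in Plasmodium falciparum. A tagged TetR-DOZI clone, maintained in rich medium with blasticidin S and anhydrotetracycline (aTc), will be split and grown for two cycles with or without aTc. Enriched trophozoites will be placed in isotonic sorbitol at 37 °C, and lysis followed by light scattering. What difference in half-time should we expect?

Comments: Everything is measured against a culture that has had several things done to it. If those push in the same direction as the experimental treatment, their effect gets subtracted from the answer. Assays of particle capture by bacteria suffer this way: blank particles lacking the target protein can stick anyway, probably through sugars, and disguise real capture.

Here the culture on aTc may already lyse slowly. Blasticidin S selection can suppress permeability, the tag may interfere, and aTc may not fully restore translation. If it does lyse slowly, the difference will understate any contribution, perhaps so much that the protein seems irrelevant.

A TetR-DOZI clone can flourish in rich medium while transporting poorly, so equal half-times could mean that both arms are defective. Revise as follows.

1. Allow about four weeks without blasticidin S, keeping aTc.
2. Assay the unmodified parent and the clone, each with and without aTc, at matched stages.
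3. Express absolute permeability as the reciprocal of the half-time.
4. Calculate clone over parent on aTc before calculating the withdrawal ratio, and give confidence intervals for both.
5. If the first ratio is low and the second is near one, report that the line is impaired and that further depletion had no detectable effect.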